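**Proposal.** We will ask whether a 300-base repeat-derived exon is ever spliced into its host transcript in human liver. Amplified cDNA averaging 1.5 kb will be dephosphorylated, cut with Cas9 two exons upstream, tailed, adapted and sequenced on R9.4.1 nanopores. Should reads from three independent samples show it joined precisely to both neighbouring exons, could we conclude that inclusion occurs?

**Review.** Genomic contamination is the customary objection, but unspliced DNA would not supply those junctions. I also paused over the assumption that treated background is wholly silenced, because nominal zeros often leak. Software told to remove variation from spoken vowels can deliver much of it anyway, probably through processing errors.

The leak is likely here. Dephosphorylated cDNA keeps its many 3′ hydroxyls, which probably capture adapters, and over half the available pores end up showing adapter. Where depth matters, one blocks with terminal transferase and ddGTP before cutting, and digests Cas9 afterward for about fourfold more data.

Lost capacity, however, misleads only when an argument rests on missing or scarce reads. Yours rests on reads obtained, and occupied pores cannot manufacture two exact splice junctions. That result would establish inclusion, so proceed as written.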